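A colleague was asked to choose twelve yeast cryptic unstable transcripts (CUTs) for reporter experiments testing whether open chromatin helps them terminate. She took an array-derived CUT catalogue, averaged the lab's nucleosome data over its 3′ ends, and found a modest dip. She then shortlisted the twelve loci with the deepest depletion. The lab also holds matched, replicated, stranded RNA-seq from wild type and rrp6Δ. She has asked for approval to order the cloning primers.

The order should wait until these loci are shown to be CUTs. Stable transcripts commonly have depleted 3′ ends, so choosing the deepest dips may select precisely the entries that were misclassified. Those entries could also have produced the average that motivated the project.

Retest the entire catalogue. Normalise RNA coverage per ten million mapped reads, average replicates, and compute (mutant + 1)/(wild type + 1) along each entry's strand. Accept a sustained rise of about twofold, trying neighbouring thresholds as well. Good coverage with no rise counts against an entry, while sparse coverage leaves it unresolved.

Then redraw occupancy in unscaled 500 bp windows at both ends for the complete, confirmed and unconfirmed lists, with coding and stable noncoding transcripts as references. If the dip belongs mainly to unconfirmed entries, the premise of the reporters needs rethinking. If confirmed CUTs retain it, check nearby genes and nuclease bias, then choose candidates from that group. Verify their ends independently before designing primers, since annotated CUT ends are often imprecise. The profile alone cannot show a role in termination.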